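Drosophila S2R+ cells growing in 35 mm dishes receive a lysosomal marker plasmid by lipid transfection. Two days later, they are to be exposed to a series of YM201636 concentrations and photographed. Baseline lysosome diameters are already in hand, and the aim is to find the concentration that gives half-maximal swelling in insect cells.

Ordinarily one would exchange the medium once and plot diameter against the concentration pipetted, but cells respond only to dissolved drug. Aspiration leaves transfection reagent behind, and YM201636 can readily precipitate in its presence.

If a fraction f precipitates from a nominal concentration C, the cells experience C × (1 − f). The apparent half-maximal concentration is therefore too high. Because f is unknown and may differ among dishes, it cannot be corrected afterward. The residue has to go first, and each rinse removes part of what remains.

It follows that every dish, controls included, needs **at least three washes before dosing**. Each time, add 2 mL of drug-free complete medium at culture temperature, rock, and aspirate, keeping the cells wet. Then apply inhibitor diluted in fresh medium, and establish dose and timing under these conditions.

Three is a precaution drawn from bench observation, with no tested optimum. To check it, look for particles absent from transfected vehicle dishes, and compare swelling in equally dosed mock-transfected and untransfected cells. Particles or a weaker mock response call for more washes. Swelling alone shows only that f is below one.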